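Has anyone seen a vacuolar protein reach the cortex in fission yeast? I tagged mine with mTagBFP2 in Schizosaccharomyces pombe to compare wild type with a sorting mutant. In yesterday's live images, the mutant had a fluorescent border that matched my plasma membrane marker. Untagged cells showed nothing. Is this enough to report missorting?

**Best answer:** Not yet. In budding yeast, many mTagBFP2 fusions show false surface signal that varies between experiments. That evidence is qualitative and does not cover fission yeast, but your controls cannot exclude the possibility, because they address only autofluorescence and position.

Substitute GFP, with the same promoter, linker, terminus and copy number. Image both fusions together in wild type and mutant on at least three days, scoring the fraction of bordered cells daily. Report missorting only if the GFP border also tracks the mutation reproducibly. A border seen only in blue probably comes from the tag.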